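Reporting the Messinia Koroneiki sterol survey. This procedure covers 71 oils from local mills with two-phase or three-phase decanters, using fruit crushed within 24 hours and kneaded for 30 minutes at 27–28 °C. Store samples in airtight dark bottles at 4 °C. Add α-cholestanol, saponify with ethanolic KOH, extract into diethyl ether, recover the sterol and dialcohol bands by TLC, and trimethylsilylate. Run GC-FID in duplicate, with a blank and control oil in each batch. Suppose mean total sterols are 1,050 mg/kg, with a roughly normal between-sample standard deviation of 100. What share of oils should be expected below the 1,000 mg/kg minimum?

Your mean is only 5% above the limit, so it is worth checking whether any handling step could shift results by a few percent. Storage at 4 °C clouds or partly solidifies olive oil, and sampling only the liquid portion could be unrepresentative. However, cold does not destroy sterols, and the usual warming and mixing reverses the separation. Dark, airtight bottles limit oxidation.

Saponification releases esterified sterols as intended, while extraction, TLC and silylation can each lose some material. Because α-cholestanol goes in first and behaves much like the analytes, those losses largely cancel, and the control oil would expose a poor batch. Recovering the dialcohol band also brings along erythrodiol and uvaol, which could add a few percent if counted as sterols. They give separate GC peaks, however, and are excluded from the standard total. None of this gives a reason to adjust your figures, particularly as the limit is defined using essentially this method.

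The minimum lies (1,000 − 1,050)/100, or half a standard deviation, below the mean. You should therefore expect about 31% of the oils, roughly 22 of the 71, to fall below 1,000 mg/kg. Report the observed count alongside that estimate. Koroneiki naturally tends to be low in total sterols, so this share is credible for authentic oils and does not in itself suggest adulteration or poor recovery.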